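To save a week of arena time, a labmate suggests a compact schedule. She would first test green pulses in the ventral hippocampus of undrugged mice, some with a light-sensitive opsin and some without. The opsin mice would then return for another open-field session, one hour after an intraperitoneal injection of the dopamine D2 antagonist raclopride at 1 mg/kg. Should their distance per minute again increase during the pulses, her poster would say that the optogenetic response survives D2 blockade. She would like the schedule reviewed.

The session she saves is the one her conclusion depends on. Raclopride-treated mice at this dose show increased locomotion during pulsed green illumination of the ventral hippocampus even if they carry no opsin. Without the drug, opsin-free mice lack that increase. Her controls could therefore look perfect in the first round while her second round measured something entirely nonspecific.

The schedule should send both groups through both raclopride and saline. Half of each should begin with the drug, and three days between visits is workable. Laser power, onset, duration and earlier exposure must agree between groups.

For every visit, she should take the walking rate during light and subtract the baseline rate, leaving the answer in centimetres per minute. A percentage would reward the drugged animals for starting slowly. She should view the controls one treatment at a time, because their saline data would water down a rise under raclopride.

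The opsin group's mean change minus the controls' mean change, with a confidence interval, then estimates the specific response under each treatment, as long as the effects combine by addition. Comparing those estimates tests whether the drug reduces the response, although an overall loss of mobility could explain a reduction.

None of this stops the controls from rising. To explore that cheaply, she can give them a counterbalanced pair of drugged, tethered visits, one with the laser left off, and examine the same stretch of each. If light adds to a rise or softens a fall, she should try wrapping the fibre junctions in opaque material and measure again. If both visits rise alike, she should allow for drift with varied onsets and time-matched comparisons. Precise estimates showing neither a rise nor a difference would make the concern negligible in her arena.

She should book the extra week. The poster should say "unresolved" if the drugged groups' difference has a broad interval that includes zero, and "survives" only if the opsin mice reliably rise further.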